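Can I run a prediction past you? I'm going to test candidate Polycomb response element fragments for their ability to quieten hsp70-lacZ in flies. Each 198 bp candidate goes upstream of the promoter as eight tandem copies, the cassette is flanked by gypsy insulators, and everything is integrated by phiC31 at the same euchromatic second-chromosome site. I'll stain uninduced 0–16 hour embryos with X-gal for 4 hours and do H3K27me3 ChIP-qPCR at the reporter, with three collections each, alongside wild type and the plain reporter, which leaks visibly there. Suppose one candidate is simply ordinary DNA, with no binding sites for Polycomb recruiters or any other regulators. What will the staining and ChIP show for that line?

Let's start with what we measure. Blue reports β-galactosidase made by the leaky promoter, and ChIP reports H3K27me3 on reporter nucleosomes. Ordinary DNA recruits no Polycomb, so we need some other cause for either to change.

Could repetition alone silence it? Tandem transgene arrays can form heterochromatin in flies, but that typically involves repeated units many kilobases long and is favoured by nearby heterochromatin. We have only about 1.6 kb at an insulated euchromatic site, and short multimers are routine in working fly reporters. Substantial silencing is unlikely, and it would involve HP1 and H3K9 methylation, so it wouldn't mimic our ChIP signal anyway.

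Could the surroundings supply the mark, or something else supply the blue? Every line shares a site where the plain reporter visibly leaks, and the insulators limit spreading. Endogenous galactosidase should contribute little in four hours, as our wild type will show.

So we expect this line to stain like the plain reporter, with the same pattern and roughly the same intensity, clearly above wild type. Its H3K27me3 should sit at the plain reporter's low background, well below a native Polycomb target. That makes it a useful negative control for the eight-copy design.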